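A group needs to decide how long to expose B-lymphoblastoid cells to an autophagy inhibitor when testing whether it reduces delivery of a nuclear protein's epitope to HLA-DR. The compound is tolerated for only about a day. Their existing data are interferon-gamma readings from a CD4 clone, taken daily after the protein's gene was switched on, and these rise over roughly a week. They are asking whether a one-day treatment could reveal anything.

Let S be the surface epitope level and P the amount of source protein. In a simple model, dS/dt = aP − kS, where a describes delivery and k describes loss.

After induction, a stable protein accumulates slowly, so the curve reflects both P and S rising. Its week-long course therefore cannot set the treatment window.

In cells already presenting steadily, P is constant. Resetting S to zero gives S/S(steady) = 1 − exp(−kt), with no accumulation lag.

That reset is achievable for class II. Treat PBS-washed cells with 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise with medium, wash and reculture. Fix timed samples so that S cannot change during the assay.

Below saturation, R = (stripped − antigen-negative)/(unstripped − antigen-negative) tracks recovery, although recognition need not be proportional to S. Evidence spans few epitopes, so confirm survival and an initial R near zero.

If R rises clearly within a day, compare inhibitor with vehicle over that interval after stripping.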